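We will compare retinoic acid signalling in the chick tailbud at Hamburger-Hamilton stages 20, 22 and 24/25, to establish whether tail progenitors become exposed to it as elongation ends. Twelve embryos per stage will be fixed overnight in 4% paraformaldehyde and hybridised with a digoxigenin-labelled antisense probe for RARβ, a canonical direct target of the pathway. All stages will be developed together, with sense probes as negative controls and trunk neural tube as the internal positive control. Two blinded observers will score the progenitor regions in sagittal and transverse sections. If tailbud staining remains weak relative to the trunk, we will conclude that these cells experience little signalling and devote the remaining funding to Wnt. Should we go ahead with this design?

The funding decision rests on a negative result, so what would weak RARβ staining actually mean? It could reflect poor probe penetration in older embryos, but the tailbud is small, and good staining in the thicker trunk would largely exclude that. Are twelve embryos per stage enough? If even half showed a clear signal, the chance of missing it in all twelve would be about one in four thousand. The stages also span the end of elongation, so sampling does not worry me.

Does a cell exposed to retinoic acid necessarily make abundant RARβ transcript? In trunk neural tube, that is a reasonable expectation. But even a direct target needs the right receptors, coactivators and accessible chromatin. Tail progenitors have spent days under strong FGF and Wnt signalling, and FGF opposes RARβ expression. They could therefore receive retinoic acid, and respond through other genes, while this one stays faint. The trunk control shows that the probe works, and the sense probe measures background. Neither shows that RARβ can report exposure in the tail.

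Would comparing stages rescue the interpretation? A rise would be informative, but a poorly inducible gene would look flat whether exposure changed or not. The trunk is also a demanding benchmark, because it lies beside somites that make retinoic acid. A much smaller dose might be enough to affect progenitors. Weak staining thus fits both little signalling and signalling that matters. I am confident of that ambiguity, though unsure whether RARβ really underreports here.

I would not go ahead with this decision rule, because it risks abandoning the pathway on a false negative. Keep the staining series, with two additions. Place equal-sized tailbud explants from each stage, trimmed of somites, on retinoic acid reporter cells, and check whether a modest retinoic acid dose induces RARβ in late tailbuds. Move the money to Wnt only if the explants show little activity and the gene proves inducible.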